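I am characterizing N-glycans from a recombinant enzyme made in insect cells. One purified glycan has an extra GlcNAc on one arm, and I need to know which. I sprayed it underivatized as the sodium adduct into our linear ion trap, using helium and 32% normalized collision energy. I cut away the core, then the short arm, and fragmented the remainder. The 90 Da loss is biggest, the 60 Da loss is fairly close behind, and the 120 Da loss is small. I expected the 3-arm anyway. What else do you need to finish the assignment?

Hold off on the 3-arm, because your description better fits the 6-arm. When the final cut takes the 3-arm off the branching mannose, the surviving 1→6 linkage gives losses of 60, 90 and 120 Da near 4:6:1. Its familiar 5:3.5:1 pattern applies when the core leaves last or the residue was never branched. With your order, the 90 Da loss would lead whichever arm was longer.

First, divide the 90 Da intensity by each of the other two. Both quotients must reach five to support 1→3. A 90-to-60 quotient around 1.5 points to 1→6 and needs no second isomer to explain it.

Next, select the intact glycan again, cut off the short arm, and only then remove the core to form the C ion. Fragment that ion. If the extra GlcNAc is on the 6-arm, the quotient should drop to around 0.7. If it is on the 3-arm, the 90 Da loss should dominate fivefold.

Finally, put a glycan of known structure through both routes. These empirical values have a narrow basis, so confirm that your trap reproduces them.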